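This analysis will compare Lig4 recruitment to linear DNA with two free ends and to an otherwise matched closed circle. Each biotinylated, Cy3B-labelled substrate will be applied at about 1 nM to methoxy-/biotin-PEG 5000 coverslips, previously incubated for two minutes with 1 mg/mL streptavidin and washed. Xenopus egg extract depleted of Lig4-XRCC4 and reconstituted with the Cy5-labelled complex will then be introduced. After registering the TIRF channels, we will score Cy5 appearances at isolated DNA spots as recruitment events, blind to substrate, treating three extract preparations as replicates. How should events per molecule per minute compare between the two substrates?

I expect recruitment to follow Ku, which is abundant in egg extract, threads onto free DNA ends and brings in Lig4-XRCC4. A closed circle offers Ku no entry, so it should attract only occasional contacts along the duplex or at stray nicks.

Could ligase sticking to the coverslip blur that difference? Some will land near DNA by chance, but PEG keeps adsorption low, and a colocalisation radius of roughly 200 nm covers only about 0.13 µm². Background would have to rival true recruitment within that small area to hide the contrast, which seems unlikely. It should also be similar per spot for both substrates, so it would shrink the ratio without creating a difference. I can estimate it from DNA-free positions in the same movies.

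I also wonder whether the linear DNA stays linear, since reconstituted extract can join compatible ends. That would lower its event rate later in a recording. However, joining itself requires Lig4 recruitment and generally takes minutes or longer across the population, so imaging promptly after adding extract should capture plenty of free ends.

I therefore expect clearly more events per molecule per minute on linear DNA in each extract, with the circle close to the DNA-free background. I would read the excess as end-dependent Lig4 recruitment. The exact fold difference depends on labelling, ligase concentration and background, and the rate describes arrival at a two-ended molecule, without implying that each visit produces ligation.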